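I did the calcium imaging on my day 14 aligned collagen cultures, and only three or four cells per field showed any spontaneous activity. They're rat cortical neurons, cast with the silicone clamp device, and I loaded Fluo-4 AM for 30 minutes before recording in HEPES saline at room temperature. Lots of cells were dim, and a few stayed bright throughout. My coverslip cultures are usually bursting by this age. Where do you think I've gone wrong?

My first suspect is recording at room temperature, which suppresses bursting. Record at 35 to 37°C in saline with about 2 mM calcium, 1 mM magnesium, 4 mM potassium and glucose.

The dim cells may just be resting, but gels load slowly, so try 4 µM Fluo-4 with 0.02% Pluronic for 45 to 60 minutes, then wash for 20. Constantly bright cells are probably dying.

Run a coverslip alongside and finish with 50 mM KCl. A weak response in the gel suggests poor loading or health, which a live/dead stain on a sister gel will separate. A strong response without bursting, while the coverslip bursts, suggests a sparse or immature network, so retry at day 21 or seed more densely.

If survival is poor, check when you unclamp. Releasing stretch after the collagen sets may kill neurons over days, so release as fibrils first appear (about five minutes at room temperature).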